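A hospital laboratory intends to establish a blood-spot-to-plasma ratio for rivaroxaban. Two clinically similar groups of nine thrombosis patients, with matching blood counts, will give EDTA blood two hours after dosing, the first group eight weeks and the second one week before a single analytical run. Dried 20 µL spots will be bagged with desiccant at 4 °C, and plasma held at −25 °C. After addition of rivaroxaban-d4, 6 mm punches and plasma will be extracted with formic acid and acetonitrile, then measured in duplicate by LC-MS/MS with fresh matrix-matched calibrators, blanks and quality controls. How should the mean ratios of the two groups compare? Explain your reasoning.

The spot-to-plasma ratio depends mainly on how rivaroxaban distributes between plasma and blood cells, and on haematocrit, which also affects how much blood a punch contains. The groups have matching blood counts and the same sampling time, and they share one analytical run, so these influences should be alike.

The systematic difference is seven extra weeks of storage. Fresh calibrators and d4 added at extraction would not correct for drug lost during that time, so the first group's ratio would fall if its spots deteriorated appreciably faster than its plasma. However, rivaroxaban is a chemically robust small molecule. Drying, desiccant and refrigeration greatly slow hydrolysis and enzyme activity, and freezing at −25 °C protects the plasma. Any loss over eight weeks should be small beside assay imprecision and variation among nine patients.

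The two mean ratios should therefore be about the same, within ordinary sampling scatter, with both probably below one because rivaroxaban is concentrated in the plasma fraction of blood.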